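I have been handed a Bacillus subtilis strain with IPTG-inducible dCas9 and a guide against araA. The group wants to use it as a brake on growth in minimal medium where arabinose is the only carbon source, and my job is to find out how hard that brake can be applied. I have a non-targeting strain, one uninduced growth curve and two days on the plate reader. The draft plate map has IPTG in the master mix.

The master mix is the thing to change. These cells need AraA to eat, so repressing it during lag could hand the culture to whichever cells happen to be least repressed. That explanation is unproven, but inducing once growth is established can give a minimum rate nearly twofold lower. The support comes from a single guide in another species with a leaky promoter, so I will keep some wells induced from the start and see for myself.

I will grow both strains to exponential phase without IPTG, wash them, and dilute them to an OD600 of 0.1 in arabinose medium. Each well gets 180 µL and a reading every 15 minutes.

My cue is the moment ln(OD) starts climbing in a straight line. I cannot schedule that by the clock, because lag varies. At that point I will add 20 µL of IPTG at ten times our working concentration, and 20 µL of water to the uninduced wells.

I must not be late either, since the AraA already made has to dilute or decay. I need log2(plateau OD / induction OD) above three, using blank-corrected values from the same reader. If the uninduced plateau is 0.8, that means inducing below 0.1.

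The run should last at least 24 hours. I expect no change for a doubling or two and the full effect after roughly three, although a very stable enzyme could need more than six.

For the analysis, I will take slopes of ln(blank-corrected OD) against time in short sliding windows. I will report the lowest slope after induction beside the pre-induction rate and the induced non-targeting rate at similar density, so that running out of arabinose does not pass for knockdown. A single fit or final OD could hide the effect.

Extra wells will get glucose, which should restore growth if the block is catabolic. If neither schedule slows the strain, I will try stronger dCas9 expression.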